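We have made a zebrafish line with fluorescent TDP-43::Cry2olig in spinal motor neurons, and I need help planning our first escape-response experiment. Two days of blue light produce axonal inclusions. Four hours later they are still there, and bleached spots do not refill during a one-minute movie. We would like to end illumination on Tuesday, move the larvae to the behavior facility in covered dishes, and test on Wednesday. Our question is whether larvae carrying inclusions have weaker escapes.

First find out whether Wednesday's larvae will still carry inclusions. Your movie cannot tell you, because a structure with a six-hour half-life loses only about 0.2% of its material per minute. Survival to four hours does not settle it either. In worm neurons, such inclusions can be immobile six hours into darkness yet dissolve after about half a day, with fluorescence ending up largely nuclear.

That is a rough figure from one low-expression model, and findings elsewhere are mixed. Inclusions in your fish could last longer, so measure them directly.

1. Assign separate groups for imaging at lights-off and after 1, 6, 12, 16 and 24 dark hours. Add later groups if your planned delay is longer. Image each group only once, since blue excitation can restart clustering.
2. Include age-matched unilluminated larvae and illuminated Cry2olig-only larvae throughout. Long exposures can slow even the control's clusters, so kinetics from short pulses are a poor guide.
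3. Count inclusions along the same axonal segment, such as 20 micrometers from the soma. Compute R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N and D are the mean counts in illuminated and unilluminated fusion larvae.
4. Where counts fall, look for mainly nuclear fluorescence in intact neurons, so that cell death is not mistaken for reversal.
5. Put the escape test where R is still close to one. This decision matters most. Until you have the curve, move induction so that it ends on Wednesday, test immediately, and finish within six hours. Image siblings during the session to verify that inclusions remain.
6. Compare escapes with both control groups, because the fusion alone or illuminated Cry2olig alone may impair movement.

If you keep the overnight gap, treat it as a recovery experiment unless imaging shows otherwise. Weak escapes could then reflect earlier injury in neurons whose inclusions have already gone.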